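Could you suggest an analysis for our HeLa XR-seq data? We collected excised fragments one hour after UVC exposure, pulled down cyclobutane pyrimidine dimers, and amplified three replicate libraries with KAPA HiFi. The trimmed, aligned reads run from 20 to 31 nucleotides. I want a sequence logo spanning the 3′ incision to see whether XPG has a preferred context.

Screen the ends first, or your logo may show the adapter. Your polymerase can misprime on adapter-like bases inside unligated fragments, and trimming then leaves those bases just outside a falsely shortened read.

1. Fetch three genomic bases past each 3′ end, respecting strand.
2. At each length, compare how often they match the adapter's first three with chance, the product of their background frequencies.
3. If matches are enriched, especially in short reads, remove matching reads at all lengths, along with matching background sites.
4. Build the logo from what remains.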